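A preparation can remove more than you intended, and the missing material then seems never to have existed.

Cell biologists break and wash cells to learn which proteins sit on chromosomes. The loosely held regulator YAP1 washes off and appears mostly unbound, while histones, the tightly bound control proteins, look perfect.

Immunologists release macrophages from dishes with enzymes. Long, warm digestion dims the surface marker CD11b, probably by cutting it, so the cells seem to carry less than they did. In both cases, handling is mistaken for biology.

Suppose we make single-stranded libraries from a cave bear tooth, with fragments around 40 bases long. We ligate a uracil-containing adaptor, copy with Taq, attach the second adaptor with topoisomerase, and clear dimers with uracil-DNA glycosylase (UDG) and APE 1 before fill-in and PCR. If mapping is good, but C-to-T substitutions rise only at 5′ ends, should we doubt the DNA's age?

Here too, a destructive step precedes the measurement, and it can act on anything susceptible in the tube. The dimers are its target, but the uracils in old DNA, which we read as C-to-T, are exposed like CD11b. Mapping rate reassures us as falsely as histones do. We could reject authentic DNA.

In this protocol, digestion can erase the 3′ signal even after copying, while 5′ damage, yield and mapping look normal. Nobody knows why the ends differ. Instead of softening the treatment, drop it. Remake a library from the same extract, replacing the adaptor's uracil with a dSpacer, a stable abasic analogue, and omitting both enzymes. Include a blank and an input dilution series, since dimer suppression weakens at very low input. Authentic DNA should now show C-to-T rising at both ends.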